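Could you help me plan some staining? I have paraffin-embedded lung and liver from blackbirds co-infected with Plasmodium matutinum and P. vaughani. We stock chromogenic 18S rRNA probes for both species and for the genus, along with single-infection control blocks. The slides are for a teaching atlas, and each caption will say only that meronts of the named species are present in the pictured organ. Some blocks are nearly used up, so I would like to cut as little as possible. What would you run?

You can use the species probes in the ordinary way. The concern with this pair arises when people compare burdens in co-infected blackbirds. Together the probes can label fewer meronts than a genus probe, so shares calculated from their sum can mislead, and adjacent genus counts are needed. Your captions claim only presence. A meront labeled by a specific probe supports that claim however many others go unlabeled.

Here is what I would do:

1. Look through any existing routine slides and choose blocks with recognizable meronts and good preservation. This saves tissue and should give better photographs.

2. Cut one 1–2 µm section for each species you hope to illustrate from a block. Take a spare at the same sitting if you can, since refacing wastes material.

3. Include each probe's matching single-infection block as a positive control. Apply each probe to the other species' control block too, to check for cross-reaction. A control section without probe helps you recognize background.

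4. Hybridize the atlas sections and controls in the same run. A workable condition is 1 ng probe per 100 µl, left overnight at 40 °C, followed by your normal chromogenic detection.

5. Read the controls first. Each probe should label its own species and leave the other unstained. If either fails, correct the run before using more of the scarce blocks.

6. Search the atlas sections for clear signal in structures with the appearance of meronts, taking care to distinguish it from pigment and precipitate. A blank section does not establish absence, so simply move to another block for that illustration.

7. Photograph convincing examples, recording the bird, organ, probe and control run.

There is no need to spend tissue on flanking genus sections or to count anything. Wherever the controls pass and a meront is clearly labeled, caption that species as present.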